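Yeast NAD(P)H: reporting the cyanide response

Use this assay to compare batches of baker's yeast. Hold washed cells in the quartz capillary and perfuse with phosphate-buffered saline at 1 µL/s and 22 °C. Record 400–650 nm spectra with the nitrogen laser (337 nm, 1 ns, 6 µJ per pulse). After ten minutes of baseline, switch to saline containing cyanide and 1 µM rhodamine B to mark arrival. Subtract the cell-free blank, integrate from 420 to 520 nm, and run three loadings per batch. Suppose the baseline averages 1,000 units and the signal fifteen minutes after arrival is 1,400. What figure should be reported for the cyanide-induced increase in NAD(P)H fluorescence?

Let's first ask what this measurement needs from the cells. NAD(P)H fluorometry grew up on mitochondria, respiring tissue and yeast suspensions. It relies on reduced nucleotides absorbing near 340 nm and emitting near 460 nm, and on a respiratory chain that cyanide can block. Baker's yeast has both. It lacks complex I, but its NADH dehydrogenases still feed cytochrome oxidase, and it has no cyanide-resistant alternative oxidase. Washed cells can also respire their stored carbohydrate, so we expect a rise even in plain saline.

Could the laser bleach enough to distort that rise? We aren't given the repetition rate, but at an illustrative 10 Hz we would deliver only 60 µW on average. Unless it is tightly focused, that should cause little loss in living cells that continually regenerate NADH. Bleaching also lowers the signal, so it cannot create this increase, and a loss large enough to hide much of it would show as a clear slope during our ten-minute baseline.

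The rhodamine arrives with the cyanide, so we should size that up too. Its emission peaks near 580 nm and contributes essentially nothing between 420 and 520 nm. At 1 µM over a path of roughly a millimetre, its absorbance is only about 0.01 even at its peak, and lower at 337 nm and across our window. It therefore neither adds nor removes appreciable light.

That leaves the arithmetic on our blank-subtracted values: (1,400 − 1,000)/1,000 = 0.40. We report a 40% increase in NAD(P)H fluorescence, or 1.4 times baseline, integrated over 420–520 nm at fifteen minutes after cyanide arrival.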